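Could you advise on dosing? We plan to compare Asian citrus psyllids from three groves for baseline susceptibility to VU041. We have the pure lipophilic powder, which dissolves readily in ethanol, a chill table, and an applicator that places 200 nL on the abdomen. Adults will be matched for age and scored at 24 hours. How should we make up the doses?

Your compound starts on one side of a barrier and works on the other. In any such test, survival can mean either that the target tolerates the agent or that little reached it. Bacteria inside intact catheter pieces implanted in mice can withstand an antibiotic that works when the tubes are split, probably because tissue plugs keep it out.

Your likely obstacle is the waxy cuticle. With ethanol alone, all three populations could look insensitive, and real differences would be hidden.

Dissolving VU041 is not enough to deliver it. A trace of nonionic surfactant raises its contact potency in this species more than tenfold, probably through better spreading and uptake. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol, then dilute a hundredfold in ethanol to 0.01%. Dissolve the powder in that at 1.5 mg/mL, giving 300 ng per droplet. Make threefold dilutions in the same vehicle, and give each grove's controls that vehicle too, Tween included.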